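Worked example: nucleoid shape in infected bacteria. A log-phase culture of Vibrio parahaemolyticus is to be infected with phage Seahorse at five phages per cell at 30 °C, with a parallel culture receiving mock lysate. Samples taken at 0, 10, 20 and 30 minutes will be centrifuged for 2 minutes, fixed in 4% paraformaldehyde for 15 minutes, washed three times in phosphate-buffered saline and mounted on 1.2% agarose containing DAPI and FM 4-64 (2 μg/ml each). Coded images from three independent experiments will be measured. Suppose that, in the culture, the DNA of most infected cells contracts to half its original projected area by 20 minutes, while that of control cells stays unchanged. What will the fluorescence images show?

By 20 minutes, most infected cells will show a compact DAPI-stained mass covering about half the area of the starting nucleoid, inside a red FM 4-64 outline. Control cells will keep their broader nucleoids throughout, and the two cultures will look alike at time zero.

DAPI marks where the DNA lies, while FM 4-64 marks the cell envelope. As the DNA contracts, more unstained space appears between the two. Halving the area corresponds to shrinking each dimension to roughly 70% if the contraction is even. The same amount of DNA in a smaller area will also tend to look brighter. At five phages per cell, about 99% of cells would be infected if adsorption were complete and random, so the compact form should dominate the fields.

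Could fixing and washing produce or erase this appearance? Paraformaldehyde crosslinks the proteins in and around the nucleoid, and the washes come after that structure has been stabilized. Fixation can alter fine texture and absolute dimensions somewhat, but the control and time-zero cells receive the same treatment. To conceal a twofold difference, it would have to re-expand the infected nucleoids selectively or collapse the control nucleoids to match them, and there is no reason to expect either from this routine procedure. The spin and the onset of fixation add a few minutes, which slightly blurs the timing but will not hide a contraction that has already happened.

Each time point contains different cells, so the change will appear as a shift in the population. The coded measurements from the three experiments should show infected nucleoid areas centred near half the control value at 20 minutes, with a minority of cells lagging behind. Any contraction under way at 10 minutes will give intermediate values. The images will faithfully show the DNA compaction that occurred in the culture.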